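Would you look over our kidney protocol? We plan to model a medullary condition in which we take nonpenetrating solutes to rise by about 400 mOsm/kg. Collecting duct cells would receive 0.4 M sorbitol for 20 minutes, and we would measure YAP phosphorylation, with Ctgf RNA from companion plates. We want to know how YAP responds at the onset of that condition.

Your concentration is right. Trouble arises when a heavy dose is used to represent a small disturbance. The regenerating mouse colon, for instance, gains only the equivalent of 0.1 M sorbitol. That amount brings YAP phosphorylation down through OXSR1 in HeLa cells, whereas 0.4 M pushes it up in HEK293T cells, so one can't stand in for the other.

Your condition involves an increase of 400 mOsm/kg. At about 1 mM sorbitol per mOsm/kg, that comes to 0.4 M, and anything much gentler would misrepresent it.

Dissolve 3.64 g of sorbitol in medium to a final 50 mL. Give controls fresh medium alone, keeping confluence and serum the same. Harvest protein at 20 minutes and express phosphorylated YAP as a ratio to total YAP. Take the direction from your own blot, as it isn't consistent between labs. Keep the Ctgf measurement too, because at this strength YAP can reach the nucleus even while its phosphorylation climbs. Go ahead with 0.4 M.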